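Warm Accutase, an enzyme mixture with a gentle reputation, lifts macrophages off their dish but lowers their staining for the surface marker CD11b, probably by cutting it. The cells then seem naturally poor in that marker. A treatment chosen to spare one property of a sample can quietly cost it another.

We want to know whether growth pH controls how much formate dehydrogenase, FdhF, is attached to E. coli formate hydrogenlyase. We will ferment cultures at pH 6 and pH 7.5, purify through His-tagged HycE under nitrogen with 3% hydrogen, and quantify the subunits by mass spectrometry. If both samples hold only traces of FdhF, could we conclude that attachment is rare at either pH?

An amount measured after processing is being read as the amount in the cell. Because exposed or loosely held material is the first to go, such readings run low.

| Macrophages | Formate hydrogenlyase |
|---|---|
| Supposedly gentle harvest | Supposedly protective chamber |
| Living cells recovered | Active hydrogenase recovered |
| CD11b signal lowered | FdhF lost |

We could not draw that conclusion, since the loss would understate attachment and could hide a pH effect. The match is only one of pattern. Hydrogen may weaken binding by reducing HycF, so the remedy is a change of atmosphere, with no digestion to shorten.

Purification under hydrogen protects activity but leaves almost no FdhF, whereas air retains some while damaging the [NiFe] site. Keep the growth conditions, and purify both samples in air from lysis onward with matched buffers. Compare FdhF:HycE ratios in the earlier main gel-filtration species. Retention is partial, so report them as properties of the air-exposed complex, which may understate attachment in cells.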